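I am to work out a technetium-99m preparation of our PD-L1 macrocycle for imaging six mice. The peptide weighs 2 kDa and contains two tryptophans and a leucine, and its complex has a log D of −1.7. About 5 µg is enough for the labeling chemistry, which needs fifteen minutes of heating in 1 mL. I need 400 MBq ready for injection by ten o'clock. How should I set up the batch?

That is very little material to put in contact with a whole container. A wall offers countless weak contacts, and together they can pull much of a dilute solute out of solution. I remember that antibody fragments carrying aromatic groups cling to bare lipid vesicles with no target on them, probably at exposed greasy sites.

My peptide has aromatic groups too, and its bare surface would be the vial. The log D describes the whole complex and doesn't exclude a sticky patch. Chromatography sees only the liquid, so I could have an excellent labeling yield and too few doses.

At 5 µg, ordinary glass can keep over 80% of such a tracer. The evidence for that figure is thin, but I would budget on it until I had my own. I'll use silanized vials and try 5, 15 and 30 µg at the real volume and heating, with an untreated vial alongside, counting both the withdrawn liquid and the emptied glass.

Extra peptide needn't spoil the images, since tumor uptake can peak at intermediate molar activity. My first candidate is 15 µg with 900 MBq, or 120 GBq/µmol, to be confirmed by biodistribution and a full-scale recovery measurement.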